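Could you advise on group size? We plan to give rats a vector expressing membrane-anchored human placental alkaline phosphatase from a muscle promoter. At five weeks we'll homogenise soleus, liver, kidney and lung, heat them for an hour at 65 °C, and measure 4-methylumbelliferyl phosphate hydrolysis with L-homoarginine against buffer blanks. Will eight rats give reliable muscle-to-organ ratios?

Those ratios assume that the treatments meant to silence the animal's own enzymes leave nothing behind. Suppression is often partial, and adding animals only measures the resulting bias more precisely. Microbiologists meet this when a tetracycline-controlled gene switch that shuts properly in E. coli runs almost fully on in Pseudomonas putida, possibly for lack of repressor. It takes cells without the construct to show where zero lies.

Your off switch is heat plus homoarginine. Any rat phosphatase that withstands both will be counted as reporter, shrinking your ratios and making the promoter seem less selective.

Mouse kidney can retain high native activity under exactly these conditions. In rats that is only a suspicion, so add several vehicle-treated animals and process all their organs alongside the rest. Use their scatter to settle group size, and calculate treated minus vehicle means, with confidence intervals, before forming ratios. Fix part of each organ too. Regard a high kidney value as probable background unless it exceeds vehicle and is supported by staining or reporter mRNA.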